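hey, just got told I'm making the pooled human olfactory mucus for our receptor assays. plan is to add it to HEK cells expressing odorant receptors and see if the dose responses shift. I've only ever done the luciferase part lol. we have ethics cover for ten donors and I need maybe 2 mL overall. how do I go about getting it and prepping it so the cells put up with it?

First check whether you need 2 mL neat or diluted. For neat mucus, get an ENT clinician to place small sponges in each olfactory cleft under endoscopy for five to ten minutes, in donors without colds and ideally without anesthetic spray. Expect very roughly 30 to 100 µL per side, so 2 mL probably means two or three visits each.

Even cleft sponges may collect mostly respiratory mucus, so if dilute will do, try head-down lavage, which pools in the cleft. Instill 1 mL of 37°C saline with the donor kneeling forehead to floor, wait a minute, then collect as they stand. It's roughly fifteen times more dilute, but can be richer in olfactory gland products per unit protein. That may not hold for every protein, so pilot both at matched total protein. Check your ethics covers the method and visits.

Keep sponges on ice, spin the fluid out through a pierced tube nested in another, then clarify at 10,000 g for ten minutes at 4°C. Drop bloody samples and freeze the rest at -80°C. Snap freeze lavage and clarify on thawing. Pool once per method, saving a little from each donor, and make single-use aliquots. Skip protease inhibitors and preservatives, and handle it at BSL-2.

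On the day, dilute in serum-free stimulation medium and pass through a low-binding 0.22 µm spin filter, since neat mucus clogs. Pilot 1, 3, 10 and 30% during odorant stimulation only, and use the highest level that leaves viability, Renilla and forskolin responses intact. If the cells object, try a short GloSensor cAMP assay. Half-area plates will stretch your supply.

Include mucus without odorant, empty-vector cells, a blank sponge eluate or matched saline, and protein-matched BSA for nonspecific binding. Keep the odorant and mucus premixing time fixed, because mucus enzymes can convert aldehydes and esters within minutes. A heated aliquot helps test for that.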